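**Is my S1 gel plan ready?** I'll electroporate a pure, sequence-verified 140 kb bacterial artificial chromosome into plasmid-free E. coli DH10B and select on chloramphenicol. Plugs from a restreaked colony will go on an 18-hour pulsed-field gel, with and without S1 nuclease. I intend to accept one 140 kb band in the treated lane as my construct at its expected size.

**Best answer**

You're identifying something by size, which fails when the sample contains another thing that big. Antibody Fab preparations, for example, can look pure while containing similarly sized heavy-chain dimers. With S1 gels, an opened circle can leave the well and land on another plasmid's band, so two are counted as one.

But that takes a second plasmid. Your host has none, and you're introducing one pure construct whose circular form is already known. There is no resident plasmid for it to hide behind.

Run it as written, with a ladder spanning 140 kb, and read the size from the S1 lane.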